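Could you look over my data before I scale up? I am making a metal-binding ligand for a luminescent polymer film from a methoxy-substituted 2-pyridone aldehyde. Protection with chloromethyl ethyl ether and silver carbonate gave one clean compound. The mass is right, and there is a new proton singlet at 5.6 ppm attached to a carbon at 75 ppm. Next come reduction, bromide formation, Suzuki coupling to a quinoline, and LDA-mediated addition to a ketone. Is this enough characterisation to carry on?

That carbon at 75 ppm points to an ethoxymethyl group on nitrogen, since the O-ether should appear near 91 ppm. Your mass and proton singlet suit both. With chloromethyl ethyl ether, the textbook silver selectivity can invert completely, so one clean product is no reassurance.

Run an HMBC and look for correlations from that singlet to the two ring carbons either side of nitrogen. If both appear, remake the compound now. Otherwise you risk spending three steps on a substrate that goes convincingly purple with LDA but never adds to your ketone.

Leave out the silver and dissolve a little unprotected aldehyde in dry DMF at 0.3 M. Add 2 equivalents of diisopropylethylamine, followed by 3 of the chloromethyl ether, using a hood because it is volatile and carcinogenic. Give it 3 hours at room temperature, quench with water and extract with ethyl acetate. Oxygen should be favoured severalfold, but examples are few, so check the crude NMR before chromatography. Take the 91 ppm isomer onward, and try the eventual ketone addition on a small portion first.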